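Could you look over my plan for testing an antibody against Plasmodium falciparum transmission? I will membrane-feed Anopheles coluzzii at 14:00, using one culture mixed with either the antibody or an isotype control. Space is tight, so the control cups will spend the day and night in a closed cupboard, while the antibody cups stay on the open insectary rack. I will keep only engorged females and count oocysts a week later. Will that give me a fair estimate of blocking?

Give both arms identical lighting first. Darkness around the meal raises oocyst prevalence and intensity, so your cupboard controls could make an inactive antibody look protective. A shared feeding hour and engorged females will not reliably prevent this, because the effect appears even with similar meal sizes.

Keep every cup dark for three hours beforehand, feed under foil, and use matching opaque containers for about 18 hours afterwards. Then resume the 12:12 cycle. Put both arms in each location. The evidence comes from one laboratory, so check the effect's size with dark and lit control cups.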